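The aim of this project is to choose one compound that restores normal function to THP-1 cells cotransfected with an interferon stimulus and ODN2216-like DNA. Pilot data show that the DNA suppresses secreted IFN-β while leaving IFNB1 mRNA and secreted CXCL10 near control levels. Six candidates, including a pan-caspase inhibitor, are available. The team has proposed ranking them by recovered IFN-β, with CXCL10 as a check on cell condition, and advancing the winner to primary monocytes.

The primary endpoint will be recovery of translation. CXCL10 will not serve as a health check, because it can escape a global shutdown that silences interferon. IFN-β alone could also select the wrong compound, since caspase inhibition can restore secretion by greatly raising mRNA while translation and viability stay impaired.

1. Each candidate and vehicle will be tested with the G-rich DNA and an equal mass of its terminal guanine-to-thymine control, alongside untreated cells.

2. At six hours, cultures will receive 1 µg/ml puromycin for ten minutes. Puromycin immunoblot signal will be normalized to total protein staining. IFNB1 mRNA, secretion and viability will be measured in parallel.

3. Because puromycin reports only overall synthesis, vehicle and shortlisted compounds will undergo polysome profiling at eight hours. Four fractions will receive equal foreign RNA before extraction and RT-qPCR. IFNB1 and CXCL10 distributions will be calculated as 2^(Ct_spike − Ct_target), divided by each transcript's sum across fractions.

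4. A compound will advance only if global translation, IFNB1 polysome loading and viability recover. Secretion regained through extra mRNA alone will be classified as compensation.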